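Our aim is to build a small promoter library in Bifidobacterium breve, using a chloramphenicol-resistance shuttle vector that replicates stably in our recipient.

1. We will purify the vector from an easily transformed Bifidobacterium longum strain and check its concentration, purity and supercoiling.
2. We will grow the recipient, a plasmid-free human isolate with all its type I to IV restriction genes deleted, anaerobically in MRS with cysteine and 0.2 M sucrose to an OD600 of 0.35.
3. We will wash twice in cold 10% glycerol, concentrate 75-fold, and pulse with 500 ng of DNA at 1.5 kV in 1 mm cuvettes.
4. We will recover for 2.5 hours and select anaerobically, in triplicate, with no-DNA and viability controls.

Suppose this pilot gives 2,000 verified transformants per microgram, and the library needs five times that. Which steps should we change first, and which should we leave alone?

Moving DNA from B. longum into B. breve would normally make me suspect restriction, because the plasmid arrives with another strain's methylation. Here the recipient has lost types I to III, which attack unprotected sites, and type IV, which attacks modified ones. I therefore expect little from changing the donor or methylating in vitro. Some other defense could remain, but nothing points to one. Stable replication argues against a faulty replicon, and the checks in step 1 should catch dirty or nicked DNA.

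Recovery for 2.5 hours should be enough to express chloramphenicol resistance. Extending it could raise the count by letting transformants divide, which would give more colonies without more promoter variants. Likewise, adding DNA may raise colonies per cuvette while lowering the yield per microgram.

That leaves getting DNA through a thick wall into a cell that survives. The pulse is 15 kV per centimeter, a reasonable field, though not necessarily the best for this isolate. Early harvest is sensible too. But the cells grow with sucrose and are then washed and pulsed in glycerol alone. Glycerol crosses membranes, so it gives little lasting osmotic support, and nothing in the growth medium is specifically meant to weaken the wall. Growth and selection are also stated to be anaerobic, while washing and pulsing are not. The viability controls can help here, since heavy losses would suggest handling damage, whereas good survival would suggest poor entry.

I also wonder whether the pilot predicts the library. A fresh ligation would transform much worse than purified supercoiled vector. If the library passes through B. longum as in step 1, that concern goes away, provided the passage retains its diversity.

I would leave the DNA source, vector, recovery and selection alone, and work first on steps 2 and 3. I would compare the present preparation with cells given a mild glycine treatment and washed in buffered sucrose, testing each at a few field strengths with one DNA batch. I am fairly confident that this is where the gain lies, though less sure it will reach fivefold. Survival should be counted before and after each pulse, so that better entry is not hidden by greater killing.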